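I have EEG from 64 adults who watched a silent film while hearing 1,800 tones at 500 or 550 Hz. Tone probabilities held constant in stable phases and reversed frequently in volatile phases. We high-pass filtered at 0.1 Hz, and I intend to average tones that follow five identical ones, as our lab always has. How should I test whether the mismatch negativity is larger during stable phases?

Your averages are built from whichever tones happen to follow a qualifying run, and runs of five are scarce. Expect only 50–60 trials per tone type and phase. In gently filtered EEG, that shows the mismatch negativity clearly but can miss the smaller, noisier phase difference.

Prespecify a minimum of two identical predecessors throughout. Pitch changes meeting it are deviants, and the third tone of each run is a standard. This roughly doubles your deviants. Test the tone-by-phase interaction on those trials. Two is not a proven optimum, so compare estimates and confidence intervals with the five-tone version.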